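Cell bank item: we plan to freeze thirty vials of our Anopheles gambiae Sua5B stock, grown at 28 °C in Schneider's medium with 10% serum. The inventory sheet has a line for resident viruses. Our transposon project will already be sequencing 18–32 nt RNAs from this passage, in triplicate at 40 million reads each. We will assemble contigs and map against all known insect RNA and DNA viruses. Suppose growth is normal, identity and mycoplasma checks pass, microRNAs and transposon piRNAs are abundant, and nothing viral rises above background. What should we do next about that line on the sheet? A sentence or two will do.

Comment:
We would be getting this screen almost free, so the question is how much a blank result means. Depth hardly worries us, since three libraries of 40 million reads should reveal even a modest viral small RNA population. An unfamiliar virus could escape mapping, but assembly gives us some chance of noticing it, and no inventory entry can exclude everything unknown. Normal growth tells us little either way, because persistent infections of mosquito cells are often silent.

What needs more thought is where the signal comes from. Small RNA screening works best for replicating RNA viruses, whose double-stranded intermediates are cut by Dicer-2 into plentiful, overlapping 21 nt fragments. Our microRNAs and piRNAs show that the libraries are good, but they come from other pathways and cannot show that a resident virus would be diced. Adding DNA viruses to the reference list helps only if they leave fragments to map.

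That brings us to densoviruses. They replicate single-stranded DNA in the nucleus, with no obligatory double-stranded RNA stage. Some infections do yield small RNAs, but the amount need not follow the number of genomes, so a substantial infection could sit near our background. This is more than a theoretical gap for us, because Sua5B is a known carrier of Anopheles gambiae densovirus, which persists without obvious damage to the cells. Our stock may or may not retain it, but thirty vials labelled as clean could mislead later infection experiments and be handled beside uninfected lines. Sequencing more of the same RNA would not settle this, whereas looking for the DNA takes an afternoon.

We are fairly confident that the risk justifies one extra test. Before completing the line, we will run a PCR for Anopheles gambiae densovirus on DNA from this passage, with positive and no-template controls, and enter that result beside "no viruses detected by small RNA sequencing". The freeze can go ahead in the meantime.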